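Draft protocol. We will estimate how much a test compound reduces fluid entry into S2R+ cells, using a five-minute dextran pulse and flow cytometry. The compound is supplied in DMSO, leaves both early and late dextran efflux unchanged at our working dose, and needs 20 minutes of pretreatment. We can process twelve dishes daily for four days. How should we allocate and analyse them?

Comments. Judging influx from retained material is risky when a treatment also alters removal. Latrunculin A is the cautionary example. It restrains the rapid efflux of these cells, about 40% in five minutes, so its entry defect is clear at one minute but obscured later, and efflux must be assayed separately.

That distortion requires removal to differ between groups. Your compound leaves it unchanged, so both groups lose the same fraction and their ratio still reflects entry. Keep the five-minute pulse.

1. Each day, randomly assign five dishes to compound and five to DMSO, leaving one dextran-free blank for each.
2. Alternate treatments during processing.
3. Subtract blanks and calculate a daily treated-to-control ratio.
4. Report the geometric mean and confidence interval, treating the four days as replicates.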